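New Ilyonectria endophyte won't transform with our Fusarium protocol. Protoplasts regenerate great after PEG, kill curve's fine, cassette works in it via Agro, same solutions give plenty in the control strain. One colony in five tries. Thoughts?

My best bet is the sugar in your STC and PEG solutions. Agro clears the cassette, but solutions that suit the control strain may not suit Ilyonectria, and good regeneration doesn't demonstrate uptake. I'd consider these causes in order.

1. Ilyonectria can transform with mannitol yet barely at all with sorbitol or sucrose, even when it regenerates best on sucrose. Make STC with 200 g/L mannitol, 50 mM Tris pH 8 and 50 mM calcium chloride, and prepare 40% PEG 4000 in it. Warm to dissolve and watch for crystals. The mechanism is unknown and your isolate may differ, so compare with your usual solutions.

2. Your regenerants may be mostly walled cells. Conidia, hyphal fragments and partly digested cells survive PEG well but take up little DNA. Dilute one aliquot in water and another in osmoticum, then plate both. Similar counts, or calcofluor staining around the cells, give it away. Vary culture age (try 72 hours), digest longer with driselase included and filter through Miracloth.

3. Integration may be inefficient, since Agro delivers protein-protected DNA. Try 10 µg of linear cassette with about 10 million protoplasts in 100 to 200 µL. Adding 10 to 50 units of the linearising enzyme sometimes helps, at the risk of untagged mutations.

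4. The isolate may release nucleases. Incubate plasmid with protoplast supernatant for 30 minutes and run a gel beside a buffer control. If it degrades, wash three times in cold STC, keep the DNA incubation on ice and try 1 to 2 mM aurintricarboxylic acid, omitting any restriction enzyme.

5. Selection may start before resistance is expressed. Allow 16 to 24 hours of recovery, compare with 48 hours, and overlay at the lowest dose that keeps the no-DNA plates clean. Keep plates for three weeks.

Run the water and nuclease tests on your next prep, and split the remainder between sugars and recovery times. Include protoplasts from one of your Agro transformants too. If they struggle under your usual overlay, selection is too harsh for regenerating cells. If transformants stay scarce, cross all three sugars with 20, 40 and 60% PEG, since either being wrong can mask the other.

If two rounds bring no improvement, use Agro, which also handles knockouts with flanks of 1 to 1.5 kb. Meanwhile, PCR your one colony, because a real transformant would suggest that you only need better efficiency.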